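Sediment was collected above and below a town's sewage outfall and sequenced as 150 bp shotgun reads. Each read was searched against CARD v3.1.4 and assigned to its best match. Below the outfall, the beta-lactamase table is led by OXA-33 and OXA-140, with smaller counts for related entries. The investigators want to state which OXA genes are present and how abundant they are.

Trace both references to the full-length allele that contains them, OXA-4, and confirm that candidate by assembly. The reason follows from how reads acquire names.

Suppose the sediment contains only OXA-4, which is 831 bp long. Sequencing samples short stretches of it. This release also stores 768 bp of that sequence as OXA-33 and 705 bp as OXA-140. A read from the shared region therefore scores equally against all three, and a tiebreak chooses its label. One gene becomes several rows, each holding part of its abundance.

To reverse this, align the references against their family and merge entries wholly contained in a longer allele. That leads to OXA-4, whereas choosing the familiar OXA-1 would discard the sequence evidence.

Shared stretches cannot establish an allele, so assemble each sample, compare the complete gene with full-length references, and check distinguishing positions in mapped reads. Since each read came from one molecule, count it once:

Copies per 16S gene = (gene reads / 831) / (16S reads / 16S length).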